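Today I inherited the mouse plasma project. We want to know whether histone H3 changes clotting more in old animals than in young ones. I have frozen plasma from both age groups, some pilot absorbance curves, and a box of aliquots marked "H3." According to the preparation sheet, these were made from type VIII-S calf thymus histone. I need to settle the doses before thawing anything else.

The words "type VIII-S" stop me. That fraction is called arginine-rich, but H4 is arginine-rich too. I should expect mainly H4 and H2 variants in these tubes, and only a little H3. Our question therefore needs individually purified H3, which I will order. The pilot goes into my records as mixed core histones, by mass and lot. Variation between lots is not established, so I will send an aliquot for LC-MS/MS and blot it against purified standards. Clot absorbance responds too inconsistently to vouch for the label.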